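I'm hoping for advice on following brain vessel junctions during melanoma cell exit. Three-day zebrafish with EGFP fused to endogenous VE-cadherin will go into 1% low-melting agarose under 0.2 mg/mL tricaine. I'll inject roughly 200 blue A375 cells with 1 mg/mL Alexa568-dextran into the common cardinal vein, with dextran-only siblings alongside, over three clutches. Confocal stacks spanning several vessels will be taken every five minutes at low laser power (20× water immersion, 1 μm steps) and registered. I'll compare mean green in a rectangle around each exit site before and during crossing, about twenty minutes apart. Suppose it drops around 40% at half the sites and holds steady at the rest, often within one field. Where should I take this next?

My first question is whether the imaging alone could remove 40% of the green. Twenty minutes means only about five low-power stacks, so bleaching would need to take roughly a tenth of the signal per stack, and it would dim neighbouring sites too. Steady sites in the same field argue strongly against that. Together with registered stacks, they also make focal drift or a general decline under tricaine unlikely.

Could the tumour cell itself shade the junction? A heavily pigmented melanoma might, but A375 is essentially amelanotic. I wouldn't expect scattering by one unpigmented cell to approach a 40% loss.

Then I think about what the rectangle measures. VE-cadherin lies in thin lines, so the mean can fall because protein is removed or because a junction is pushed aside as the wall opens. Either is local remodelling, although the number alone can't establish internalisation or degradation. Simple movement of an intact vessel would have to carry much of the junction outside the box, which should be evident in the stacks.

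So I'd take this as real local loss or rearrangement of VE-cadherin at about half the exits, and next ask how the two classes cross. I'd reconstruct each site in three dimensions, using dextran to confirm that the cell leaves the lumen, and trace background-subtracted intensity along the nearest junction. A gap at the crossing point would support passage between endothelial cells, with brighter flanks suggesting sideways displacement. At steady sites, I'd look for crossing away from junctions, endothelial wrapping or an opening too small or brief to capture, since steady green alone doesn't prove a transcellular route. An endothelial membrane marker and faster imaging would help separate those. Finally, I'd compare local dextran leakage between the classes and follow whether the green recovers, using the dextran-only siblings to define normal fluctuation.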